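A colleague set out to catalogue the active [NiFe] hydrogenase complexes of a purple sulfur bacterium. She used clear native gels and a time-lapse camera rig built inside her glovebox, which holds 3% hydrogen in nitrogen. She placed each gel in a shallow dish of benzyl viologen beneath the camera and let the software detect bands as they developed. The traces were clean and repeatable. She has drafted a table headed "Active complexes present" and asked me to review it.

A band in an activity stain records a complex that works at the hydrogen concentration supplied. At room temperature, dissolved H2 is about 0.8 mM multiplied by its partial pressure in atmospheres, so her dish holds roughly 25 µM, about thirtyfold less than under pure hydrogen. Hydrogen is the substrate and also helps reactivate oxidized [NiFe] enzymes. Complexes respond unequally to a shortage, so even a major one may stay blank. Neither a clear gel nor a sensitive camera corrects this, and her table may be incomplete.

I recommend repeating the work as follows.

1. Run duplicate chilled, anoxic gels with equal loads, around 200–400 µg of crude protein per lane if the enzyme is scarce. Include a hydrogenase deletion strain.
2. In the glovebox, replace the dish with a transparent, gas-tight vessel of anoxic buffer and 1 mM benzyl viologen, and seal one gel inside. Add tetrazolium chloride if a permanent stain is wanted.
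3. Flush the vessel with 100% H2 at a safely vented station and keep it under that gas throughout. This is the change that matters most.
4. Photograph through the wall, without admitting air, until no new bands appear.
5. Stain the duplicate under glovebox gas with the same dye and timing, to identify forms that need high hydrogen.
6. Excise every active band absent from the deletion lane, including faint ones, for mass spectrometry.

She should label bands by apparent mass, then compare these with summed subunit masses, allowing repeated subunits. Clear native mass estimates are rough, complexes can migrate together, small subunits can escape detection, and some subcomplexes may form during the run.

The evidence for this effect is qualitative and comes from one enzyme, so her paired gels must show how much it matters here. The table should come from the pure hydrogen gel and describe forms that can be active. Claims about physiological activity need lower pressures.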